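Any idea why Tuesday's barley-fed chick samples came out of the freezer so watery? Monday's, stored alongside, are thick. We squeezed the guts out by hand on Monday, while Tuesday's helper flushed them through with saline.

The saline flush is almost certainly the reason. A chick's intestine holds only a few grams of digesta, so even a few millilitres is a large dilution. The viscosity from barley beta-glucan falls steeply with concentration, which can easily turn a thick sample watery. Monday's samples staying thick in the same freezer makes a storage fault unlikely.

To confirm it, ask the helper roughly how much saline went in and compare sample weights between days. You could also dry a weighed portion from a few tubes per day overnight at 105 °C. Squeezed small intestinal contents are usually around 15 to 20% dry matter, and flushed ones should be well below Monday's. If the two days turn out similar, ask whether Tuesday's sat warm before freezing, since enzymes in digesta break down beta-glucan.

Unfortunately, Tuesday's viscosities cannot be compared with Monday's, and multiplying by a dilution factor won't rescue them because the relationship isn't linear. If the saline volumes were recorded, you could dilute portions from both days to a common level for a rough ranking, though treatment differences will shrink. Otherwise, leave Tuesday out of the viscosity analysis and check that Monday alone covers every treatment with enough birds. If it doesn't, you will need another collection.

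Do keep Tuesday's samples, though. Provided all the flushings were retained, they can be freeze-dried whole for marker-based digestibility, which depends on the ratio of nutrient to marker. Just remember that the saline adds sodium, chloride and ash, and so a little dry matter.

Next time, have everyone gently squeeze the same gut segment into tubes on ice with no added liquid, pooling birds within a pen if there is too little. Spin promptly at about 10,000 g for five to ten minutes and read the supernatant fresh if you can. It is worth writing "do not flush" on the sampling sheet, since flushing is routine in digestibility work.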